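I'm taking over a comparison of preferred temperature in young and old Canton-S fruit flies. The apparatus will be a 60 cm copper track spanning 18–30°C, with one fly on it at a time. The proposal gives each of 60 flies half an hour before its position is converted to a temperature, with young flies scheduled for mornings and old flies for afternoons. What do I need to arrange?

Canton-S preference warms through the day, so I'll interleave ages within one daily two-hour window. Three minutes matches the 10–20 minute average for single Canton-S adults on 30 cm gradients, but with old flies and this longer track it might only measure travel speed. I'll first read about 12 per age at 3, 10 and 20 minutes, varying release points. If individual readings and the age gap hold, I'll use three minutes. Otherwise I'll wait until drift stops, or average several readings if flies wander.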